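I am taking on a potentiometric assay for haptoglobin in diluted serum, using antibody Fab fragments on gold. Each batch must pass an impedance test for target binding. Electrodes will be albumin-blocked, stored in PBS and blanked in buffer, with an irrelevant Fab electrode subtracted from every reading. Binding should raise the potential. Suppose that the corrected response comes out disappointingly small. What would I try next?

Most people would blame inactive Fab, but a batch that couldn't bind would fail the impedance test.

What strikes me is that I would be judging the sensor by its distance from something else. If that something travels in the same direction, a real effect shrinks or vanishes. Bat researchers run into this when they define torpor as a drop below preflight skin temperature. In cold places the preflight reading is low too, and torpor goes uncounted.

My equivalent is the irrelevant Fab electrode. I know that nanobody controls on gold can gain potential from contact with proteins that don't stay bound, and that albumin blocking doesn't guarantee protection. Steady blanks would tell me nothing, since they contain no protein. If my control rises alongside the sensor, I could subtract away the haptoglobin signal and abandon a working assay. With a different binder and no known mechanism, that is only a suspicion.

So I would first plot the two electrodes separately, and expose spare controls to haptoglobin-free serum and the full set of standards. If they rise, I would borrow the nanobody remedy, holding both sensing and control electrodes overnight at 4 °C in 10 nM lysozyme in 1× PBS, and repeat the challenge beside untreated spares. Success would mean controls within blank scatter and an intact target response. Lysozyme is positively charged and might associate with an acidic target like mine, so if it interferes, I'll screen other dilute protein blockers against those same two criteria.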